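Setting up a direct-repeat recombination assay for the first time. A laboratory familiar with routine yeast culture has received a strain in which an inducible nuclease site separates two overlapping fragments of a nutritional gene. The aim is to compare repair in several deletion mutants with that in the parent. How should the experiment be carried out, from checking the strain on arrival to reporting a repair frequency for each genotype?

Plate equal numbers of cells with and without nuclease induction, then score how many survivors have restored the nutritional gene, which happens mainly by single-strand annealing. The conditions here assume budding yeast with galactose-inducible HO or I-SceI.

On arrival, streak the strain on glucose, maintaining selection for any plasmid or marker between the repeats. Check that several colonies have the expected markers and still require the nutrient, confirm the unrecombined reporter by PCR, and freeze a verified clone immediately, since leaky expression lets recombinants accumulate. Make the deletions in this background, keep two independent isolates of each and recheck their reporters. Include rad52Δ as a repair-defective control.

For each genotype, grow at least three separate colonies overnight at 30°C in medium with 2% raffinose, which relieves glucose repression. Count log-phase cells and spread about 200 per plate, in triplicate, on 2% glucose and 2% galactose, with the reporter nutrient supplied. Add galactose plates with ten and a hundred times more cells for mutants that may repair poorly. Also plate uninduced cells on glucose dropout medium to measure pre-existing recombinants, and discard unusually high cultures. Count after three to five days, then replica plate the galactose colonies onto dropout medium.

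The repair frequency is the number of prototrophs from galactose divided by the colonies on glucose, corrected for dilution, minus the pre-existing frequency. Report total survival and the prototrophic fraction of survivors too, because a mutant can survive poorly while nearly all its survivors are recombinant. Show each culture's value with the mean and standard deviation, treating cultures as the replicates and running the parent every time.

Pilot the parent and rad52Δ first, and confirm a few products by PCR. With long, closely spaced repeats, most parental cells should survive and rad52Δ should fall sharply. High survival with few prototrophs usually means poor cutting, which you can check by qPCR across the site after induction in liquid. If a mutant cuts but gives excess auxotrophic survivors, sequence the reporter in 10 to 20 before calling them end joining. Some may carry the restored gene yet fail to grow on the replica, and that fraction belongs in your repair frequency.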